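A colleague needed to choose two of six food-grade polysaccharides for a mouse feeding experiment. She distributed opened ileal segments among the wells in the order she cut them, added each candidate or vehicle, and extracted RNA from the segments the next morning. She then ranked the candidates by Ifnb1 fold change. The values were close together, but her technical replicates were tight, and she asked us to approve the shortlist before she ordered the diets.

The order should wait, because this ranking describes only the tissue that stayed in one piece. Overnight explants lose villi into the medium, and induction may be detectable in those villi alone. Her best candidate could therefore be sitting at the bottom of the list. Tight replicates cannot exclude that.

She should rerun the screen and save each well's medium, together with cold PBS rinses of the segment and well. A provisional spin of 500 × g for five minutes at 4 °C should bring down the villi, which she can confirm by microscopy. The pellet needs immediate lysis and its own extraction, apart from the wall.

She should also sort segments by Peyer's patch status before assigning treatments. Otherwise, a candidate could win simply by receiving patch-bearing segments, whose villi may be more responsive.

For each fraction, she should subtract reference Cq from Ifnb1 Cq and calculate 2^−(candidate ΔCq − vehicle ΔCq), using a control of the same segment type from the same mouse. Candidates can then be ranked within each fraction and segment type. The wall still deserves testing, since different stimuli can act on different compartments.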